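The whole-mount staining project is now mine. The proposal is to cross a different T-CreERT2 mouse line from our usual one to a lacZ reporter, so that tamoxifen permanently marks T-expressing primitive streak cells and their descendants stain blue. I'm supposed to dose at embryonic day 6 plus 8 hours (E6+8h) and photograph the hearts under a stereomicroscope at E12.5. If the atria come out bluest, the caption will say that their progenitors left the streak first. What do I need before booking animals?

I need to know whether blue really means early. In the T-CreERT2 line characterised with the fluorescent reporter Ai14, it doesn't. There, E6+8h tamoxifen reaches most atrial and outflow muscle but only about a third of ventricular muscle, even though the ventricular cohort leaves first. I can't assume those proportions for this cross, but if it leans the same way, my caption would invert the sequence.

So I'll start with two or three litters on the proposed dose and one on vehicle. At E12.5 I'll section the hearts and measure the blue fraction of ventricular, atrial and outflow muscle, since surface colour won't give me fractions. Reporter staining in the vehicle litter would mean fixing leakiness first. If only the early-derived ventricles stain, the protocol can stay.

If the later regions stain too, my first move will be to dose separate mothers at E6+8h, E6+21h, E7, E7+7h and E7+11h, and see which region loses its blue soonest. I'll book the pilot litters today and write the caption afterwards.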